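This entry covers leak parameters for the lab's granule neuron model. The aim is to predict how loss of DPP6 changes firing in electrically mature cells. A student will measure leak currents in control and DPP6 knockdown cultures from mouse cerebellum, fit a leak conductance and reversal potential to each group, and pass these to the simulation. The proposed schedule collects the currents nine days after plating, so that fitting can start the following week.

1. Move the recordings to 14–18 days in vitro. At 8–10 days, the knockdown's effect on resting conductance is much smaller than at two weeks. A model could fit day 9 currents perfectly and still underpredict what DPP6 loss does to a mature cell.

2. Record controls at the same age, from the same preparations. Electrical properties change until about two weeks, so young controls also give the wrong baseline.

3. Fit I = g(V − E) over the linear range near rest, where g is leak conductance and E is its reversal potential. Fit each cell separately to preserve the variation between cells.

4. Do not pool in younger cells or scale up their values. The early difference predicts the later one poorly, even with matched controls.

5. Check the simulation against current-clamp recordings of the same age. In this window, knockdown cells are depolarised, have higher input resistance and need far less current to fire.

6. Record the culture age with every parameter, and give the simulation only the fits from days 14–18.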